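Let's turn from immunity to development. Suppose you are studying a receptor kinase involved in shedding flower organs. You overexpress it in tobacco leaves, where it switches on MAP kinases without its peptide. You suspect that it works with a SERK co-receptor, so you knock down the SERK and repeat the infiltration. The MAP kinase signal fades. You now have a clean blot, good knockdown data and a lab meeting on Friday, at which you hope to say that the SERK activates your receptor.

But how much receptor was left? You might guess more, since dead kinases often pile up. Yet taking away a partner also takes away whatever physical support it gave. SOBIR1 becomes scarcer when BAK1 is silenced. That is only one overexpressed receptor in one host, so look at yours: pull it down from equal total protein in both groups. If it hasn't dropped, good. If it has, your blot cannot distinguish an idle receptor from an absent one.

So leave the SERK in place and compete with it. In unsilenced leaves, add a neutral control, the normal SERK or a dominant-negative version, such as a kinase-dead one. Tune the inoculum until receptor amounts agree. Then isolate the receptor, stain for phosphate with Pro-Q Diamond and for protein with Sypro Ruby, and divide the first by the second. Call the control 100%, and let kinase-dead receptor show you the background.

Does the mutant give less signalling and less phosphate per receptor than the normal SERK? Then you can argue for a signalling role, though you still don't know who phosphorylates whom.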